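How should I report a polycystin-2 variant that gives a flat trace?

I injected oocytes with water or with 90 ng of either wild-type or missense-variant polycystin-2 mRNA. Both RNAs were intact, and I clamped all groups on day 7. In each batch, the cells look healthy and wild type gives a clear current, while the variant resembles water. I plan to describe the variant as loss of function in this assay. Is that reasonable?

Best answer: Compare the variant with same-day wild type after subtracting the water background, and report that fraction with its uncertainty across batches. Your interpretation is sound.

A flat polycystin-2 trace is uninformative at days 3–5, when even 90 ng of wild type can appear inactive. You recorded after a week and your wild type worked, so that concern does not apply. Go ahead and call it loss of function in oocytes. Current alone cannot tell you whether fewer channels reach the surface or those that arrive fail to conduct.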